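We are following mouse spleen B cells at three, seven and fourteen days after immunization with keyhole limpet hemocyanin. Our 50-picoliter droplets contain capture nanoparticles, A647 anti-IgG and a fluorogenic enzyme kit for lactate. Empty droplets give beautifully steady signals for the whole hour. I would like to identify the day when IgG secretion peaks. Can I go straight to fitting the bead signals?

Please check the dye in occupied droplets first. B cells and the kit together can destroy A647 fluorescence while empty neighbors stay bright. The affected share can exceed half and changes with time after immunization, so it could shift your apparent peak.

At each harvest, split the cells between droplets with and without kit, and image every ten minutes. Measure brightness across the entire droplet, since normalizing beads to background can mask the decline. Express the drop from the first frame to the dimmest later frame as a percentage of the first. Flag anything beyond the median plus three standard deviations of occupied, kit-free droplets, after ruling out tracking and stitching faults.

Give the flagged percentage for each day, and label those cells' IgG unmeasurable. Zeros would invent nonsecretors, and silent exclusion would enrich for cells releasing little lactate. Then compare secretor frequency and rates in the unflagged cells against the matching kit-free sample. If flagging is substantial, locate your peak from the kit-free time course.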